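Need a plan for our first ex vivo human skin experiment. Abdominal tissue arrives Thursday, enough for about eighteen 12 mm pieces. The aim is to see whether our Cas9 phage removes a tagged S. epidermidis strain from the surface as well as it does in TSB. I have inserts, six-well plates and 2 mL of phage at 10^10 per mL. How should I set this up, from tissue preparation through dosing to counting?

I'd run targeting phage, non-targeting phage and vehicle on five pieces each, with two for baseline counts and one uninoculated. Without non-targeting phage, use that arm for a tenfold lower dose.

1. Beforehand, titer the phage and confirm your selective agar recovers the strain. Get a sterile, preservative-free hydrogel and check that it harms neither phage nor strain. Request tissue without antiseptic or antibiotics after excision.
2. Trim the fat, rinse well in PBS to reduce surgical antiseptic, punch and blot dry. Place epidermis up on inserts over antibiotic-free DMEM touching only the dermis.
3. Spot 10^6 washed log-phase CFU in 5 µL centrally, avoiding the cut edges, where bacteria overgrow. Incubate for two hours, humidified, at 32 to 37°C with 5% CO2, then harvest the baselines.
4. Cover each spot with 10 µL of neat phage mixed into about 40 µL of gel, a nominal MOI of 100. Use gel in every arm. Small drops can dry quickly, and cells probably need hours of moisture after adsorption to express Cas9. Incubator humidity may suffice, but gel is safer. Check that it stays wet, and run matching TSB cultures alongside.
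5. At 24 hours, mince and homogenize each piece with its gel in 1 mL of cold PBS. Pellet and wash to remove free phage, then plate dilutions on selective agar. Spike phage into an aliquot of vehicle homogenate to check for killing during processing.
6. Compare log CFU per piece between arms.

Expect less killing than in TSB. If the vehicle counts also collapse, suspect residual chlorhexidine, so ask which surgical prep was used. Treat this as a single-donor pilot and repeat with at least two more donors.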